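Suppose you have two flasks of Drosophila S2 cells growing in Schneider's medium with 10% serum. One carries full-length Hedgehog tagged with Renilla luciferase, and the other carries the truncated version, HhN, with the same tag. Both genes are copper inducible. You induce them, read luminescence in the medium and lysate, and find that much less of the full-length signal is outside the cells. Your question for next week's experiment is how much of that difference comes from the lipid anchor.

Feed both flasks cholesterol before you compare them again. Use a water-dispersible concentrate at 1×, which is 4 µL per mL of a 250× stock. Give it for five days, then induce for 36 hours in fresh medium containing cholesterol and 100 µM copper sulfate.

Why, when there is serum already? Fly cells cannot make sterols, and Hedgehog consumes cholesterol as it cleaves itself. Overexpression can outrun what serum provides. Uncleaved precursor then sits in the endoplasmic reticulum and lights up your lysate. You would be blaming the anchor for retaining protein that never received one.

So try 0, 0.5×, 1× and 2×, and blot lysates for the signalling domain. Divide the processed band, near 56 kDa, by the sum of that band and the 80 kDa precursor. Take the lowest dose at which this fraction levels off in healthy cells. If supply was short, full-length cleavage and secretion will rise while HhN secretion will not.

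Even then, please don't call the remaining gap anchor strength, because these two proteins also traffic differently.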